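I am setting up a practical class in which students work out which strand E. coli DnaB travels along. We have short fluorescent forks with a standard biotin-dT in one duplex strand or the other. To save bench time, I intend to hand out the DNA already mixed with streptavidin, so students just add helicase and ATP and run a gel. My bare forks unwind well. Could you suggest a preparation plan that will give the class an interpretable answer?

Hold off on premixing the stocks until you have rehearsed two schedules. Students will read a faint product band as a blocked motor, but it could also mean that the enzyme never got onto the DNA. For CMG, early attachment can cut product roughly in half, apparently for that reason. Whether DnaB behaves similarly on your forks needs checking.

1. Obtain traptavidin. Streptavidin holds well on single-stranded biotin-dT but tends to come off the duplex, which could make a true barrier look passable.
2. Leave each bound fork in excess free biotin, without DnaB, for the class's reaction time and at its temperature. If the gel shift fades substantially, order PEG4-linked biotin.
3. Preload DnaB on bare forks with a nucleotide analog, confirming that this step gives no unwinding. Add saturating traptavidin, followed by ATP with free biotin.
4. In parallel, test premixed forks and forks without traptavidin.

If premixing adds inhibition, have the students load DnaB first. The strand whose obstacle still inhibits after preloading is the one they should identify as the tracking strand.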